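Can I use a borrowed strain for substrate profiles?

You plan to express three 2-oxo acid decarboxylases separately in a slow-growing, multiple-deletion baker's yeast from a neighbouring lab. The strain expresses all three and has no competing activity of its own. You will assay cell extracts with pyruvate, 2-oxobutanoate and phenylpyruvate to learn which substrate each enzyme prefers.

Yes, and nothing needs fixing. A sluggish deletion strain is a concern when you judge enzymes by how fast they make it grow, since very different activities can then produce the same rate. Your readings come from extracts, where a limit on growth cannot flatten substrate preferences. The host only has to make the enzyme and lack competing activity, and yours does both. Keep the strain, measure initial rates on each substrate, subtract the empty-vector blank, and compare the substrates within each extract as usual.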